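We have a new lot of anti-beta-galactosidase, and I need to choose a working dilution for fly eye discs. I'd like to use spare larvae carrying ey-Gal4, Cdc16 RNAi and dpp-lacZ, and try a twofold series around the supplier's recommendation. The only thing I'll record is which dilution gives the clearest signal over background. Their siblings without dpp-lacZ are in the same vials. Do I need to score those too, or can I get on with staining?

The signal in these discs arises because dpp regulatory DNA drives production of beta-galactosidase, which your primary antibody binds and a fluorescent secondary reveals. Background comes from nonspecific binding and the tissue's own fluorescence. A titration therefore needs comparable discs that contain the antigen, and your spares qualify. Cdc16 knockdown does not detectably change the reporter's total intensity or area.

Reporter-free siblings matter when someone wants to say what the knockdown does to the disc. One dpp-lacZ line worsens ey-Gal4-driven Cdc16 knockdown from a poorly progressing furrow to none, while controls carrying it still form a furrow. You are only choosing a dilution and attributing no defect to the RNAi, so you need not score the siblings.

1. Dissect reporter-carrying larvae of similar age, and fix, permeabilize and block them as one batch with your usual protocol.

2. Distribute the discs at random among tubes, with several per dilution, so that differences between discs do not track antibody concentration.

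3. Apply your twofold series, keeping volume, time and temperature constant. Leave the primary out of one tube to show the background from the secondary and the tissue.

4. Wash all tubes alike, use one secondary dilution throughout, and mount in the same medium.

5. Set the microscope so that the brightest sample is not saturated, and keep those settings for every slide.

6. Measure intensity in the expressing region and in a nonexpressing region of each disc, then divide the first by the second. Choose the regions from the staining itself, since there may be no furrow to guide you.

7. Compare those ratios across the series, and check that the staining is even and easy to see.

Pick the most dilute antibody that still gives strong, clean contrast, and write that dilution and the lot number on the tube.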